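When does an experiment begin, from the cell's point of view? For a cultured neuron, it begins as the recording pipette approaches. The mechanical disturbance launches a calcium signal that makes some nearby cells easier to excite for minutes, so prompt recordings exaggerate their normal firing.

For one line of bone precursors, it begins at transfer to a fresh dish. A stress pathway comes on for hours, perhaps driven by membrane tension as the cells flatten, and inflates that day's baseline. Both kinds of cell are already responding before the investigator starts the clock.

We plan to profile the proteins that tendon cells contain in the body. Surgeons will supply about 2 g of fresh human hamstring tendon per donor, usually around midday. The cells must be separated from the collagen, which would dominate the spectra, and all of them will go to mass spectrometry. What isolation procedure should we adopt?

For tendon cells, the clock would start as their matrix began to dissolve. That is their pipette or fresh dish, and proteins made in response would be listed as normal contents. In cartilage, live digestion sharply raises stress proteins such as HMOX1. Suspect the same in tendon, although it needs testing.

Neurons and replated cells can be left to settle, but isolated cells have lost the setting that we want to describe. Speed and translation inhibitors leave protein breakdown unchecked. For cartilage, the answer is light fixation before digestion, which still permits cell release and measurement of about 7,000 proteins. Pilot it in tendon as follows.

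1. Mince and halve tissue from several donors.
2. Immediately fix one half in 0.1% paraformaldehyde for 2 hours at 4°C, and wash.
3. Digest both halves at 37°C, in 0.1% pronase for 1 hour and 0.1% collagenase overnight.
4. Fix the second half's cells afterwards, so that both meet fixative.
5. Compare paired proteomes. Adopt fixation before digestion if it lowers stress proteins while preserving adequate yield and coverage.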